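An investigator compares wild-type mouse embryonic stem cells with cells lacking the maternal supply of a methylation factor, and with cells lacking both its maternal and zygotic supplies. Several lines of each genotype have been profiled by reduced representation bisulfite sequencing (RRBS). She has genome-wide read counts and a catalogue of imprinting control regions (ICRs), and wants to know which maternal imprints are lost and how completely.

**Question 1. What should she examine before averaging the CpGs in each catalogued interval, and why?**

She should examine the gaps and flanks. A catalogue can divide one differentially methylated region into pieces or end it too early. RRBS reads come in patches, so strict overlap can exclude nearly all the signal at a well-sequenced locus.

She first tests CpGs genome-wide, requiring, for example, at least 20 reads in every sample, a difference of at least 25 percentage points and q ≤ 0.01. She then plots all covered sites, significant or otherwise, across each ICR and 1–2 kb beyond it. She counts tested and hypomethylated sites inside, between and beside the intervals.

**Question 2. What justifies changing a boundary?**

The imprint pattern must continue past it, with about 50% methylation in wild type and severe loss across mutant replicates. The maternal-only mutant is the better guide, because zygotic loss of a factor such as DNMT3L also lowers methylation at many nonimprinted sites. She merges intervals when the intervening CpGs fit the pattern, and extends an edge to the final CpG of an adjoining run that fits. She stops when the pattern or coverage ends. Padding everything equally could dilute the scores, and most intervals will probably need no alteration.

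**Question 3. How should she calculate and report the result?**

She fixes one set of boundaries for all samples and calculates 100 × methylated reads / total reads for each CpG. She averages every site adequately covered in all samples, regardless of significance. Each revision is reported with its old and new scores and CpG counts. Controls should stay near 50%, and added sites should resemble those in well-annotated ICRs. A locus is unassessable only if its gaps and flanks are also uninformative, and having few significant sites does not prove retention.

Support for such revisions comes from few loci, and choosing them in the scored samples can inflate loss. She should therefore verify important ones in independent lines or with allele-specific data. These working boundaries do not map the functional element, recover unsequenced DNA or locate imprints already lost in controls.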